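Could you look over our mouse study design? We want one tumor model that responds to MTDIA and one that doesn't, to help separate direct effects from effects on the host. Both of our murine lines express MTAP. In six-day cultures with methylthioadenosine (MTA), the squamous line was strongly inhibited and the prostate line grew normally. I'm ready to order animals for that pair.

Choosing both models from one short assay is common, but it confuses slow response with resistance. Your prostate line could show nanomolar sensitivity by day 12, perhaps after temporarily compensating with extra MTAP.

Before ordering, repeat the titration for at least 12 days with 0, 10 and 20 µM MTA, refreshing everything every 48 hours and replating to sustain growth. Compare counts with matched MTA-only controls every four days. Timing in mouse cells is uncertain, so continue if IC50s keep falling. Accept the comparator only if it never responds.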